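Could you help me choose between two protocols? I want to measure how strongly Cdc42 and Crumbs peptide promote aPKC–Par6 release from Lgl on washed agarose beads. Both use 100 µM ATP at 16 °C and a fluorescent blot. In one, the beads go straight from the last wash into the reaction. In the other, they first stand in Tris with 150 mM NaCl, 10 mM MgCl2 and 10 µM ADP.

Ask what state your complex is in after being separated from everything around it. Isolation preserves firm associations and can undo delicate ones. In yeast, for instance, a protein seen in granules after mild heat can be missing from the granule pellet although standard markers remain, probably because it lets go during lysis.

Your proteins stay together like those markers, but the ADP left by the kinase's first phosphorylation probably doesn't stay with them. Its slow departure appears to be the very step that Cdc42 and Crumbs accelerate. Washed complexes mostly act as though the pocket were empty, so ATP alone releases about four fifths in 2.5 minutes, even at 16 °C. Going straight in would make your regulators look feeble.

Take the second protocol, because Mg-ADP restores the stall. Try 10–15 minutes of loading and leave the ADP in, though both choices need verifying. Take time zero, add regulators and then immediately ATP, and sample at 2.5, 5, 10 and 15 minutes. Expect little release with ATP alone and nearly complete release with everything present. If ATP alone still causes an early drop, load longer or raise the ADP.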